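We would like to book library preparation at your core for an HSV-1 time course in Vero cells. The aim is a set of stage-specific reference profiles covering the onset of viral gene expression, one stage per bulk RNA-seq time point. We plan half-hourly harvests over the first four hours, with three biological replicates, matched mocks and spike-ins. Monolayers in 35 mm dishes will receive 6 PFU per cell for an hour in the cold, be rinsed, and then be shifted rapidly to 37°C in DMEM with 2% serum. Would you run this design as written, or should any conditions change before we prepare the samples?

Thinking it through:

Cold adsorption followed by rapid warming is the standard way to synchronise HSV-1, and the usual expectation is an orderly progression from immediate early to early to the first late transcripts. At 6 PFU per cell, Poisson statistics leave only about 0.25% of cells uninfected. Small dishes warm quickly, mocks cover the temperature and serum changes, and spike-ins help with normalisation during host shutoff. None of those worries me much.

But could every cell be infected on schedule and each harvest still contain several stages? The cold step aligns attachment and the opportunity to fuse. Capsids must still reach the nucleus, release their genomes and begin transcription. Cells receive different numbers of genomes, and differ in cell cycle position and in how readily they repress incoming DNA. I would expect those differences to spread onset over an hour or more, which exceeds the sampling interval.

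That matters because the aim is one stage per sample. A two-hour dish could hold silent cells, immediate early cells and early cells, with the most advanced contributing disproportionately to viral reads. Three replicates would reproduce that mixture nicely without exposing it. An acid wash or higher dose might narrow the spread, but would not remove variation after entry.

I think the design would give a good population time course, but probably not stage-specific references, so I would change it before booking. I would first run a small RNA FISH pilot under these conditions, scoring ICP4, ICP8 and a late transcript in individual cells. Unless that shows unexpectedly tight synchrony, I would switch to single-cell RNA-seq at fewer harvests and build the references by pooling cells at the same viral expression stage.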